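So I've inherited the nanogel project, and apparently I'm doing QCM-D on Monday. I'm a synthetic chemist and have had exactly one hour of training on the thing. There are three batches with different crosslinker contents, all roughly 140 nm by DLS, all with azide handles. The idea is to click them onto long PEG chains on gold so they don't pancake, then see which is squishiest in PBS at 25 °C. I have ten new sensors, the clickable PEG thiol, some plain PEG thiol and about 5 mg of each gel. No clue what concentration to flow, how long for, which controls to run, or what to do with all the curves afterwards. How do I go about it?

Clean the sensors with UV/ozone and coat overnight before Monday in 0.1 mM total PEG thiol, about 10% clickable. I'm assuming DBCO, since a plain alkyne needs copper catalyst.

Get a flat baseline in degassed PBS and zero both signals, then flow 20 µg/mL gel at 50 µL/min for 30 to 60 minutes and rinse. Increase the concentration fivefold if binding is slow. Use one sensor as a pilot, two per batch and one with plain PEG as a sticking control, leaving two spare.

At overtone seven, plot log ΔD against log |Δf| during capture. Tethered spheres give slopes near 0.85, though porous gels may differ. If yours match, rank by ΔD/|Δf|^0.85. Otherwise, compare ΔD at the same Δf. A higher value suggests a softer gel, given similar sizes and azide densities. Don't rank ΔD/−Δf, even extrapolated to zero, because crowding lowers it at low coverage too and makes the best binder look stiffest.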